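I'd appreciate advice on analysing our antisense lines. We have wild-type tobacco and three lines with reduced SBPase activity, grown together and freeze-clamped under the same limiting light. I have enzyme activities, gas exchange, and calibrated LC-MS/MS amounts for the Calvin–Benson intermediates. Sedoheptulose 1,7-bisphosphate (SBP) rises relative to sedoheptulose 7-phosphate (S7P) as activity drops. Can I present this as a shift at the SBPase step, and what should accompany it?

Yes, use the ratio of the amounts you measured. The time to hesitate is with leaves such as cassava or maize, where a large part of the SBP signal fails to label in ¹³CO₂ and so overstates the working pool. You have tobacco, which has not shown that behaviour, and your ratio moves as the independently measured activity predicts. The ordinary analysis is appropriate.

Divide SBP by S7P within each sample, then compare log ratios among lines, treating plants as the replicates. Show both metabolites separately so that readers can see which one moved.

For the wider profile, express amounts per fresh weight, chlorophyll and protein, because the lines may differ in leaf composition. Add carbon shares, calculated as each amount times its carbon number, divided by the sum of those products.

Finally, plot assimilation against SBPase activity. The metabolite ratio supports a changed balance between enzymes, while this plot tells you how much control SBPase has over flux under your measurement conditions.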